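In genotyping-by-sequencing data from an outcrossing F1 family, Tassel 3 can call about 30 times more spurious SNPs than GATK, even with a genotype quality (GQ) cutoff of 99 against GATK's 20. The excess lies at sites with too few heterozygotes to fit Mendelian segregation, which strongly implies that they are monomorphic. At segregating markers the callers are similarly accurate, so comparing only those markers hides the problem.

**Why does it happen?**

One untested explanation is that low-quality errors become heterozygotes because Tassel ignores base qualities. Alternatively, its model may accept a few stray, high-quality reads as sufficient evidence.

**How should I compare callers?**

Remove unrelated samples, repeats and sites fixed for the non-reference allele. After GQ filtering, keep sites called in about 80% of individuals or more. Classify each caller's sites by observed heterozygosity (Ho, the heterozygous fraction of called individuals) and minor allele frequency (MAF). Count errors separately in each class.

- Ho <0.2 indicates AA×AA. Count calls carrying the minor allele.
- Ho of 0.2–0.8 with MAF ≤0.37 indicates AA×Aa. Count minor-allele homozygotes.
- Ho of 0.2–0.8 with MAF >0.37 indicates Aa×Aa. Count homozygous parents.
- Ho >0.8 indicates AA×aa. Count homozygous progeny.

GQ scales differ between callers, so try several cutoffs and compare errors at matched yield, meaning equal numbers of calls in the two middle classes. This method has not been compared against independent genotypes, and it misses wrong calls that fit Mendelian rules.

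**How do I check my data?**

Unless you already filter by segregation, run a second caller on the same reads. With the filters above but no MAF cutoff, count SNPs with Ho <0.2 on one chromosome at matched yield. If yours gives several times more, discard those sites, or change callers and recount. If both counts are small relative to segregating SNPs, choose using the other classes. If both are large, discard those sites. This detects the excess without identifying its cause.

**How far does this hold?**

The gap is established within a cassava family for Tassel 3 against GATK 3.4, using different aligners. Check other families and versions before trusting them. Tassel beats GATK where all progeny should be heterozygous. In inbred beans, both exceed the expected heterozygosity, Tassel more so. The classes do not apply to inbred lines or natural populations, where low-Ho SNPs can be real.

**When is the usual comparison enough?**

For a linkage map filtered by segregation, or a panel known to segregate in your family, compare only segregating markers, since low-Ho sites are excluded. Otherwise, count errors in all four classes before choosing a caller.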